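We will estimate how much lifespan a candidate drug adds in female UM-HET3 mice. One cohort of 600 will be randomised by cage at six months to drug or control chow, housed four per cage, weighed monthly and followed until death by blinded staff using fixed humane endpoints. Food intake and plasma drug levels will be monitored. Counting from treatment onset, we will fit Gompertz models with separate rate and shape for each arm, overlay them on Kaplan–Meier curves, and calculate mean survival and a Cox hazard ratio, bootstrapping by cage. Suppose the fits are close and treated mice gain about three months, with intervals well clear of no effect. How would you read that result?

A fitted survival curve can give a misleading mean if it misses early deaths or extrapolates a long unobserved tail. Here the mice are followed until death, each arm has its own rate and shape, and the fits track the Kaplan–Meier curves, so the model has little room to invent three months. Starting the clock at treatment onset is also appropriate, because randomisation happens then and neither arm is credited with survival it was guaranteed.

Shared cages could make the intervals too narrow, but you randomise and bootstrap by cage, with roughly 75 cages per arm if allocation is equal. Blinded staff and fixed endpoints limit the risk that treated mice are simply kept alive longer when ill. If the Gompertz shapes differ, the hazards will not be proportional and the Cox ratio becomes a summary over time. That would not invalidate the difference in mean survival.

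The drug could make the chow less palatable and extend life through reduced intake. Your food and weight records should reveal a substantial effect of that kind, and plasma levels establish exposure. Even then, the gain from the treated chow would be real, although its explanation would change.

What good fits cannot reveal is why the mice lived longer. Gompertz rate and shape estimates trade off against each other, and delaying one common fatal cancer could shift them without slowing ageing generally. That matters little here, because you are estimating added lifespan.

I would go ahead as planned and read the result as good evidence that this regimen, started at six months, adds about three months to mean lifespan in female UM-HET3 mice under your conditions. I am confident in that reading, with the main remaining risk being that the size of the gain differs in another cohort or facility.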